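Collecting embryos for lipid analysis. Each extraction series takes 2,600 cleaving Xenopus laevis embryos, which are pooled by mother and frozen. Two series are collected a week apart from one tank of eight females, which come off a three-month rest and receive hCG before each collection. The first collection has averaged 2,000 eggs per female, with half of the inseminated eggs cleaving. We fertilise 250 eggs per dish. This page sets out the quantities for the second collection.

Allow for a full supply of eggs and a lower return per dish. Copying the first collection's dish count could leave the series about a third short, even though the clutches look just as large.

1. Enter the first-collection figures for each mother. You need her egg number, N, and the fraction cleaving, p, in a sample of roughly 200, because females differ greatly.
2. Carry N forward unchanged. Although oocytes grow slowly, the ovary has enough in reserve that one ovulation does not measurably limit another seven days later. This tank should give about 16,000 eggs.
3. Multiply p by 0.65. Fertilisability is where a loss is more likely, so 0.50 becomes 0.325.
4. Divide the embryo target by that figure. Here, 2,600 / 0.325 gives 8,000 eggs, or 32 dishes, against 21 at the original rate. If a target already takes every egg laid, recruit more females and leave the dishes per female as they are.
5. Spread the dishes across the mothers without mixing clutches. A failed clutch can then be discarded on its own.
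6. Count dividing embryos as soon as cleavage is clear, and inseminate further eggs if the total is low. Waiting until freezing time loses that chance.
7. Update the multiplier. After several cycles, use mean cleavage at second collections divided by mean cleavage at first collections. Include rested females given the same sperm that day, since poor sperm would lower their results too.

The multiplier is a cautious allowance based on thin evidence, and the true decline may be milder. The stable egg number is better established. Both come from young, well-fed adults laying into saline, and neither has been shown for other species, continuous weekly induction or lifelong use.

Paired inductions require ethical approval, as the second adds to the animals' short-term stress. Rest the tank for three months afterwards.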